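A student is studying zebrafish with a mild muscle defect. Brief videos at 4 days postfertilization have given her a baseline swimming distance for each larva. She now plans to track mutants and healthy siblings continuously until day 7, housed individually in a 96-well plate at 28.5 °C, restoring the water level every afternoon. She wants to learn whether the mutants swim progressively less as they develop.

**1. What could her afternoon routine obscure?**

Evaporation concentrates salts, and each refill dilutes them suddenly. This may weaken swimming independently of muscle disease, although that explanation remains unproven.

**2. What should she do instead?**

She should fill the wells completely, dry their rims, and keep them sealed under optical adhesive film throughout. Despite concerns about oxygen, larvae this young ordinarily tolerate it. Piloting sealed and open plates would check that her mutants do too.

**3. Which wells should she leave out?**

She should drop any with leaks or trapped bubbles, since bubbles can corrupt tracking, and plate extra larvae beforehand.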